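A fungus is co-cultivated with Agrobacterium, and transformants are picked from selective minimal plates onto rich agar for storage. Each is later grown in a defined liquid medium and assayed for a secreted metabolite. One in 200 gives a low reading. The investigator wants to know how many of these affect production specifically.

A colony can appear on a minimal selection plate even though it cannot grow on that medium alone. Feeding by nearby hyphae or bacteria is a possible, unproven reason.

Question 1: Why would a few such colonies matter?

Answer: Without their required nutrient, nearly all score as low producers. Their share of hits equals their collection frequency times their chance of scoring, divided by the hit rate. A hypothetical frequency of one in 1,000 would supply about 20% of these hits.

Question 2: How should the investigator find them?

Answer: Each hit should be purified from one spore on rich agar and checked for bacteria. Equal doses of washed spores then go onto rich, antibiotic-free selection and screening media, with strains separated and the parent included. Good growth only on rich agar after a week marks a candidate auxotroph.

Question 3: What justifies removing a candidate from the specific count?

Answer: A defined supplement should restore both biomass and metabolite output. Amino acids, vitamins and nucleobases are tested in pools and then singly. Strains that grow poorly everywhere are counted separately as general defects.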